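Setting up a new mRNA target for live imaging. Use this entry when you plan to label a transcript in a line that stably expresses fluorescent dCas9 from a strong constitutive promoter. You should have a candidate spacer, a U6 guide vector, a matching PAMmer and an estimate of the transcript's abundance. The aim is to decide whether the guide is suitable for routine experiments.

1. Build a plasmid with three or six tandem guide cassettes and mCherry. Guide dose can limit relocation, so one cassette can make a usable spacer look unsuccessful. The gain is known for ACTB and GAPDH in CMV-dCas9-EGFP U2OS cells, so test it in yours.
2. Include one cassette and copy-matched non-targeting controls, since extra guide might shift dCas9 without target binding.
3. Deliver PAMmer and 500 ng total plasmid per well of a 24-well plate, keeping conditions comparable.
4. At 24 hours, measure the cytoplasm-to-nucleus ratio and absolute cytoplasmic intensity in mCherry-positive cells. Treat an equal control rise as nonspecific. If nothing rises, check delivery, PAMmer, spacer and dCas9 level.
5. Confirm by smFISH, because relocation alone doesn't prove targeting.
6. To reduce background, consider a separate TRE3G line, but don't assume one cassette will then suffice. Scarce transcripts can need inducible 24-epitope SunTag dCas9 with scFv-sfGFP, targeting three sites with two cassettes each, plus PAMmers.
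7. Keep one cassette if its validated labeling is adequate and above control. Otherwise, add cassettes before changing the spacer.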